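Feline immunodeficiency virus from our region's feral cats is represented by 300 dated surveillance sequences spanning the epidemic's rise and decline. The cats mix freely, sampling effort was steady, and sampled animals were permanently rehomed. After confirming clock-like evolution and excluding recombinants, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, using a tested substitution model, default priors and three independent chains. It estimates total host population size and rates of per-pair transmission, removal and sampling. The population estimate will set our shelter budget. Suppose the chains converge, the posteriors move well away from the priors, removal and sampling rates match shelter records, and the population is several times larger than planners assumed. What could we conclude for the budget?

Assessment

The budget rests on one parameter, so where does the information about it come from? Population structure, changing effort and sampled cats continuing to transmit could all distort the tree, but free mixing, steady sampling and permanent rehoming answer those concerns. The clock and recombination checks likewise protect its dates.

What does the tree actually measure? Lineages branch at the per-pair transmission rate multiplied by the number of susceptible cats. Early on, five times as many cats with a fifth of the transmission rate give the same branching. Separating the two depends on susceptible depletion and on linking sampled cases to total infections. Covering the rise and decline with a credible sampling rate therefore helps in principle. But this BEAST2 method approximates the epidemic through piecewise constant birth-death rates derived from simulated trajectories. Error in how it captures the slowdown could push population upward and transmission downward while barely changing the fit.

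Wouldn't the diagnostics expose that? Three converged chains show agreement on the same posterior, including any bias in it. Movement away from the priors shows that the data constrain something, possibly mainly the product. Matching removal and sampling rates is more reassuring, but those describe how infected cats leave the epidemic, and do not directly verify how many remained uninfected. A severalfold overestimate could survive all these checks.

Can I distinguish that from planners simply undercounting? Yes, by giving the method a known answer. I would use an independent, exact simulator to generate comparable epidemics at both the planners' population and the larger one, sample 300 sequences from each, and repeat the identical analysis to see whether the intervals recover the truth.

For now, I would conclude that the result does not justify multiplying the shelter budget. I am fairly confident that inflation is a material risk, though labs' results differ on whether this method overestimates population, and I cannot give the size of any excess. Keep the figure provisional until it passes that recovery test and a mark-resight count of the cats supports it.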